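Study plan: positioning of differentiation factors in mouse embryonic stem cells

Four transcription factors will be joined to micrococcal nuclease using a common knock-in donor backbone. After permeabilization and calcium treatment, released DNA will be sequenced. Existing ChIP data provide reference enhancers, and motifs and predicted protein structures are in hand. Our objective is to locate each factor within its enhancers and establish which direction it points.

Most people would first minimize the linker to improve resolution. Yet an eight-residue connection can silence a fusion, probably by stranding the nuclease away from DNA, and need not improve one that still cuts.

Our donor will therefore carry about 33 mostly hydrophilic residues, including 3×FLAG, between factor and enzyme. We will pursue directionality by tagging the end predicted to lie closest to DNA, trying the other if cuts are symmetric. Because this default comes from sparse yeast evidence, each factor will be piloted for expression and enrichment at reference enhancers. Shorter versions will only be tested alongside it.

Sites and orientation will be called at about 30 seconds of digestion, with timing checked in the pilot. Late peaks lacking good motifs will require separate confirmation.

At strand-aligned motifs (p < 0.001), we will average fragment ends per base across 100 bp, multiply by genome size/mapped fragments, and subtract similarly normalized free nuclear nuclease. One-sided profiles will establish orientation, and symmetric profiles will be reported as unresolved.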